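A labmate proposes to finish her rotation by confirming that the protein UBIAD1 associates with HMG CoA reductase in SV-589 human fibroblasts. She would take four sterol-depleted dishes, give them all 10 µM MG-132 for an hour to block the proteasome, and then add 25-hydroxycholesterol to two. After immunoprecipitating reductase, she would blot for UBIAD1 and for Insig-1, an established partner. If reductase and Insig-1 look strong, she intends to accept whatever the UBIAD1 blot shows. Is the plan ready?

The pretreatment needs to change. In sterol-treated SV-589 cells, MG-132 lowers the amount of UBIAD1 that comes down with reductase, while preserving reductase and raising Insig-1 recovery. Both of her quality checks would therefore improve under a treatment that weakens the band she cares about. Neither could vouch for an empty UBIAD1 lane.

She should run the UBIAD1 dishes without MG-132. After 16 hours of sterol depletion, she should add vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes at 37°C. Sterols will start destroying the reductase, but binding appears by 30 minutes and persists during that decline.

Next she should lyse for 30 minutes at 4°C in PBS containing 1% digitonin, 5 mM EDTA, 5 mM EGTA and protease inhibitors. A 10-minute spin at 20,000×g and 4°C gives the supernatant for immunoprecipitation. Input samples and a control IgG precipitate belong on the same blot.

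Her reductase and Insig-1 bands will be lighter this way. She should accept that cost and proceed without the proteasome inhibitor.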